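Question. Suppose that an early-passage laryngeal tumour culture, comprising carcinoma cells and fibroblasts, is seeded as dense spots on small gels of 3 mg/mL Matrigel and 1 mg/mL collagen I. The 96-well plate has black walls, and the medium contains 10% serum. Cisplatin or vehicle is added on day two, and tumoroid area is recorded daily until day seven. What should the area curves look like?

Model answer. The assay treats size as a measure of growth, although some of the cells can move the surface on which they sit. Wherever cells gather up their scaffold, an object can become smaller without losing a single cell.

Here the fibroblasts are activated by collagen and haul on its fibres, probably using integrins. The vehicle curves may rise at first, but from around day five they are likely to fall or become unmeasurable. Shrinkage in treated wells could be mistaken for killing, while shrinkage in controls could conceal a real effect. The late curves therefore cannot establish cisplatin sensitivity.

Collagen added to promote invasion can wreck these gels by contraction, and lowering it is no dependable cure, since no safe dose has been established. The cells should instead be spotted on pure 4 mg/mL Matrigel. Invasion should come from the feed, made of equal volumes of complete endothelial growth medium and medium conditioned by cancer-associated fibroblasts. Untreated wells should be followed through day seven to confirm that the gel stays in place.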